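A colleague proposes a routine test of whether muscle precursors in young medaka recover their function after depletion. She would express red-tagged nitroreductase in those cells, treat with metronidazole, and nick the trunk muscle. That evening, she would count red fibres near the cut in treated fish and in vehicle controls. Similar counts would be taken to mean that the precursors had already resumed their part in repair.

Similar counts would not establish recovery. In zebrafish larvae, injury after this kind of ablation gives fibres a short-lived red label that inflates the apparent precursor contribution, and vehicle controls do not show it. That is a reason to check medaka. She should record the same somites before cutting, about two hours later, and daily for two days, taking normal timing from the controls. Any fibres that colour early and fade should be reported separately. I recommend revising the plan so that recovery is judged only on newly acquired label that lasts.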